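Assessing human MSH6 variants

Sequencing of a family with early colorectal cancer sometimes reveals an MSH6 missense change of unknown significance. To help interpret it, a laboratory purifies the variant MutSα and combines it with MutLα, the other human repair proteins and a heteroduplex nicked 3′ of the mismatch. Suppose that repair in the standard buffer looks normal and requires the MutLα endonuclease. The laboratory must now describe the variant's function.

A report of normal function could clear a defective protein. Ordinary 100 mM KCl can conceal poor endonuclease activation, even when repair requires that endonuclease. Assay variant and wild type at 100 and 140 mM total KCl, counting storage buffers, and measure both repair and direct nicking at each concentration. Calculate (variant − background)/(wild type − background). A ratio that drops with rising salt reveals a defect. This precaution rests on one yeast mutant, so check that human wild type tolerates the upper concentration, lower it if necessary, and confirm any pass in cells.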